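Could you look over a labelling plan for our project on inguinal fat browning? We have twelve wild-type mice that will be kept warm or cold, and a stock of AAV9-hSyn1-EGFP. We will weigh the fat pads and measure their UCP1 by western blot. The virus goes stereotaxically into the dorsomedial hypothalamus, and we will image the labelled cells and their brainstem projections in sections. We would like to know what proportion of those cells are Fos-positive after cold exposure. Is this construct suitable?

Yes, use the stock you have. The time to worry about hSyn1 is when AAV9 is given systemically to label axons inside inguinal white fat. There it can miss TH-positive and CGRP-positive fibres even with anti-GFP staining, and EF1α is the better starting point, although findings differ among labs and need a local check. Your virus goes directly into the brain, and all of your imaging is done there. The fat provides only a weight and a blot, neither of which depends on the reporter. For central neurons, hSyn1 is a well-established choice.

1. Confirm your coordinates and injection volume in a pilot animal or two, so that expression stays largely within the nucleus. Co-stain for NeuN to check that the green cells are neurons.
2. Assign the mice randomly to temperatures, and give all of them the same lot and dose. Inject slowly, and leave the needle in place for several minutes to limit backflow.
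3. Allow three to four weeks for expression. Accustom the animals to handling, because stress also induces Fos.
4. Run the warm and cold exposures at the same time of day. Collect tissue about two hours after an acute challenge begins for Fos. Changes in UCP1 protein generally need days of cold, so plan a separate cohort for those.
5. Remove, weigh and freeze the fat before perfusing with fixative. Then section the hypothalamus and brainstem.
6. Stain for GFP and Fos, processing both groups together, and exclude misplaced injections by a rule written beforehand.
7. With the groups masked, divide the number of double-positive cells by the number of GFP-positive cells. Compare temperatures using one value per mouse, and describe the projections from matched brainstem levels.

Nothing here calls for a change of promoter, which would mainly risk adding labelled glia to your counts.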